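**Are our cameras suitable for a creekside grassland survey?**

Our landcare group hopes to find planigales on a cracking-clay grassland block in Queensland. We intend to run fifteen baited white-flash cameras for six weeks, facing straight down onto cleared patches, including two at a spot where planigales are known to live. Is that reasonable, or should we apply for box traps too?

Your plan is sound. The worry with this setup arises when it seldom registers the animal you want, as with Julia Creek dunnarts, and pictures of other species make a blank look convincing. You are after planigales, which these cameras pick up readily in that grassland, and better than box traps do.

Experience does vary between research teams, so use your two stations at the known spot to check planigale detections per working night, and read any blanks against that rate. Put the cameras out and skip the trap application.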